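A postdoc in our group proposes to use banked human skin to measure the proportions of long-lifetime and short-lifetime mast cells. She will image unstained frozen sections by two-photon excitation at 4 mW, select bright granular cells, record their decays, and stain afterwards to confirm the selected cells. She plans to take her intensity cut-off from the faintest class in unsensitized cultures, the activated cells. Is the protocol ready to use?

The power is right, but the cut-off needs checking on tissue. Unsensitized cultures make short-lifetime cells look like the dim class. In living dermis at 760 nm they are the bright class, by about 2.5-fold. Frozen sections appear to follow skin with a gap of only about a quarter, though evidence is limited. Her selection could therefore miss long-lifetime cells, and confirming only the selected cells would not reveal that.

She should image a few sections first, including faint granular cells about 10 µm across. After fitting two exponentials and grouping by amplitude-weighted mean lifetime, she should compare binned counts under identical conditions and see whether either group runs down to the cut-off or background.

If one does, more binning or a lower cut-off is worth trying, although recovery is unproven. Power must stay at 3–5 mW, since the power used at depth in living skin can burn a section. New objects need checks of size, shape, granularity and lifetime, followed by her stain.

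She can keep the cut-off if both groups clear it and background comfortably. Otherwise she should adjust for the dimmer group and report any shift in proportions.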